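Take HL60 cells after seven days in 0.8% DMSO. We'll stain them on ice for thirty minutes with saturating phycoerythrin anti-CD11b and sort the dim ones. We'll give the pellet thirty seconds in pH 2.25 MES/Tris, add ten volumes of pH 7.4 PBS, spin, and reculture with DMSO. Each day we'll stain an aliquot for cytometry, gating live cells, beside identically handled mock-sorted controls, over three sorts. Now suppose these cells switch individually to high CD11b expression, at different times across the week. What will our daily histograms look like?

Cytometry measures cells one at a time, so individual switches appear as movement between separate populations. Could leftover antibody or acid damage distort that picture? We sorted dim cells, which carry little antibody, and any surviving the strip cannot make them look bright when we restain. Thirty seconds of acid followed by neutralisation should kill few cells, we gate those out, and our controls share the treatment.

We will therefore see one low peak at first, then two peaks, low and high, with few cells between them. Day by day, the low peak will shrink and the high peak will grow, while each stays in roughly the same position.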